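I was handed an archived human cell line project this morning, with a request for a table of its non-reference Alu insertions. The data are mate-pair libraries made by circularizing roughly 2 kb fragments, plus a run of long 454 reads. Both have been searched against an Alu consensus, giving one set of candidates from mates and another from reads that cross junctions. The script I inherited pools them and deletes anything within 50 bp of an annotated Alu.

I doubt one margin can serve both sets. A normal mate pair here can reach a reference Alu from about 2 kb away, and pairs in the tails of the size distribution will look discordant. Fifty bases cannot cover that. I'll measure each library's mapped spans, take an upper percentile, and exclude mate-only calls within that distance of any reference Alu. The remainder need at least two fragments on either flank.

That will hide much of the genome, which I must report. It also makes the 454 junctions valuable. They don't depend on mate spacing, so uniquely anchored ones bypass this mask.

What else resembles the consensus? Alu derives from 7SL RNA, and changing instruments won't remove that similarity. The script selects SINE/Alu, whereas 7SL sits under srpRNA. I'll add the 7SLRNA intervals with 200 bp flanks and apply them to both sets.

I have no proof these widths suit these libraries. I'll graph each set's candidate density by distance from Alu and 7SL, pad until it flattens, and count the known insertions sacrificed. Gene-interrupting calls get their own PCR checks.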